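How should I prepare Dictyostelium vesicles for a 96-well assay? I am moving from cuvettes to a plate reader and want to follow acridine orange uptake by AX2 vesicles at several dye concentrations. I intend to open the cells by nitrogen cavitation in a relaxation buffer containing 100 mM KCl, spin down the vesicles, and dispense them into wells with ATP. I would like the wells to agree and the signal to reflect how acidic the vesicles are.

Isolate the vesicles quickly in low-salt sucrose buffer, and test your relaxation buffer beside it before filling plates. Preparing AX2 vesicles in more than around 25 mM monovalent ions makes them clump and lose acidity. Clumps dispense unevenly, and a weaker gradient traps less acridine orange, whichever instrument reads it. Reports from different labs don't all agree, which is why your own test is worth doing.

1. Mix 20 mM HEPES/Tris pH 7.3, 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol. People recommend this because it delivers mildly acidic vesicles in use, rather than because it won a head-to-head test.

2. Load three batches of cells with FITC-dextran, so that you can read pH independently of acridine orange. Ordinary phosphate buffer is fine for washing them while they are intact.

3. Put half of each batch in each isolation buffer. Keep osmolarity, pH, cavitation settings and timing the same.

4. Break the cells and collect vesicles by fast differential centrifugation at 4 °C. Check a drop of each suspension for aggregates.

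5. Wash both into the low-salt buffer and measure pH straight away, with and without 1 mM ATP. Expect ATP to lower it by roughly 0.3 units. Don't treat ATP as insurance, since recovery after salt exposure is unproven.

6. Give each preparation a 2 µM nigericin control to show the reading with the gradient collapsed.

For the uptake plates, leave the recipe's small amounts of potassium and sodium in the assay buffer. Removing them won't improve acidity and can alter uptake.

If neither preparation reads more acidic than its control, sort that out first. If both are equally acidic and well dispersed, keep your relaxation buffer for isolation. If it consistently gives more aggregates or a higher pH, fill the cavitation chamber with the sucrose buffer from then on.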